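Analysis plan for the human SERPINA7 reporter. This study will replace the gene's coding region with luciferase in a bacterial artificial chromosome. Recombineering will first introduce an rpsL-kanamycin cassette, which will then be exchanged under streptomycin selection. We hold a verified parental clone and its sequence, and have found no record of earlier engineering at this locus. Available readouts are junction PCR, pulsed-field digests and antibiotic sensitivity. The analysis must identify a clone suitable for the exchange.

Both cassette orientations will be built in parallel and scored separately. Even a temporary cassette with its own promoter can prevent stable propagation in one orientation, so ordinary recombineering efficiencies cannot predict usable yield. Human transthyretin requires the cassette opposite to the gene, but evidence from one locus cannot settle ours.

Each design will be screened with junction primers paired for its orientation. A clone will qualify only if it retains the predicted digest and streptomycin sensitivity after retransformation and regrowth. Either orientation may advance, and luciferase will follow the gene's direction.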